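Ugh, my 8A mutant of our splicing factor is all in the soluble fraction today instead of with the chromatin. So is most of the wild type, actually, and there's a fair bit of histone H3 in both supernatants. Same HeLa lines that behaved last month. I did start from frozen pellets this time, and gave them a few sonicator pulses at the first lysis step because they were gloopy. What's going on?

It's almost certainly the sonication. The fractionation relies on chromatin being large enough to pellet at low speed, and even a few pulses shear it into fragments that stay in the supernatant, taking H3 and your protein with them. Freezing probably started the trouble by rupturing nuclei, which released the DNA that made the pellets gloopy. Today's run can't tell you anything reliable about the 8A, including whether it's more soluble than wild type.

For the repeat, I'd do this:

1. Harvest both lines fresh and process them together, using last month's buffers and cell numbers, with protease and phosphatase inhibitors.

2. Lyse gently, typically with 0.1% Triton for 5 to 8 minutes on ice, and collect nuclei at about 1,300 g for 5 minutes. Mix by flicking or with a wide-bore tip. Gloop at this stage means broken nuclei, so reduce the detergent or time.

3. Save sonication or Benzonase for the final, washed chromatin pellet, which is supposed to be sticky. Keep nucleases out of earlier steps, since many splicing factors are held on chromatin through RNA.

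4. Load equal cell equivalents of total, soluble and chromatin fractions. Check that H3 is in the pellet and tubulin or GAPDH is soluble before interpreting the mutant.

If H3 is still soluble with fresh, unsonicated cells, remake the buffers and check the cultures for apoptosis, which also fragments chromatin. If H3 and wild type return to the pellet while the 8A stays soluble, you have a real difference to follow up.

Your remaining frozen pellets are fine for whole-cell westerns. When you need a stopping point in future, fractionate first and freeze the fractions.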